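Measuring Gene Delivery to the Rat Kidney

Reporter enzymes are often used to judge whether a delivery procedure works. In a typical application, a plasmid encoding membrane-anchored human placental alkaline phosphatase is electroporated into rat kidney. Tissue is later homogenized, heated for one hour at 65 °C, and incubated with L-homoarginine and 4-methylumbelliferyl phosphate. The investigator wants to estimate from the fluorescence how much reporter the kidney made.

Most people would convert all the surviving activity into reporter. In mice, however, endogenous kidney phosphatase activity can withstand both treatments, so failed delivery can look successful. That evidence is limited, and the background in rats must be measured afresh.

Process kidneys from several vehicle-treated rats identically. Calibrate with placental phosphatase, normalize to protein, and subtract the vehicle mean from the treated mean, giving a confidence interval. Credit the procedure only when staining or reporter mRNA supports an excess. Without these controls, even a strong reading leaves expression unresolved.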